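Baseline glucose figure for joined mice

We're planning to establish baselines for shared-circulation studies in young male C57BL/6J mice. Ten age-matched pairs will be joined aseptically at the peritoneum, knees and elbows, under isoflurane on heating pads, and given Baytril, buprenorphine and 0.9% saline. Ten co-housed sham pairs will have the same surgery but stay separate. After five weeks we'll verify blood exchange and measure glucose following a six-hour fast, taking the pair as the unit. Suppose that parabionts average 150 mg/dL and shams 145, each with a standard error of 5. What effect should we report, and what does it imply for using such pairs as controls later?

The estimated difference is 150 minus 145, or 5 mg/dL. Because the groups are independent, its standard error is the square root of 5² + 5², about 7.1 mg/dL. Ten pairs per group give 18 degrees of freedom and a 95% confidence interval of approximately −10 to +20 mg/dL. Treating the pair as the unit properly allows for partners sharing blood and a cage.

One possible concern is that surgery and medication disturb glucose. Isoflurane, opioids and fluoroquinolones can all do so, but perioperative effects should have subsided by five weeks, and the shams receive the same treatment. Distorting the comparison would require a lasting effect that differed between the groups, which is unlikely.

Another is that continued attachment changes stress, activity or feeding. Such effects are part of what this comparison is meant to measure, so they do not invalidate it. Higher stress and lower intake could partly cancel, which limits claims about metabolism generally, but the net glucose estimate would still hold. Both means are also ordinary for young male C57BL/6J mice after a six-hour fast, giving no reason to suspect a large shared disturbance.

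The effect to report is +5 mg/dL, about 3%, with a 95% confidence interval of −10 to +20 and p of about 0.5. Parabiosis produced no detectable change in fasting glucose, and a rise much above 20 mg/dL is unlikely, although smaller shifts remain possible. With blood exchange confirmed, such pairs are reasonable controls for later parabiosis experiments of the same age, sex, strain and timing, with an expected baseline near 150 mg/dL. They should be run concurrently with the experimental pairs, since these data do not establish that joined and separate mice are interchangeable when differences of 10–15 mg/dL matter.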